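Can a system that fails be repaired by taking more away? A receptor's outer portion, displayed on yeast, may appear sparse and badly folded while it retains a short greasy stretch from beside the membrane. Trimming that stretch improves display, probably because it otherwise makes the protein clump inside the cell.

Likewise, in one mouse model of viral infection, depleting either CD4 or CD8 T cells lowers survival, yet depleting both leaves it near normal. The reason is unknown, although the remaining subset may do damage when unrestrained. The two cases share a pattern, in which partial removal conceals what the remainder can do.

Consider a worked case.

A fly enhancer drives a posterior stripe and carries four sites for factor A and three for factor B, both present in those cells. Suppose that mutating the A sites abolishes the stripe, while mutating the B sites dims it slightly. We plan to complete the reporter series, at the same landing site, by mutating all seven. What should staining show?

Predicting a blank assumes that losses only accumulate, which fails whenever a retained component holds down the others. Here the B sites could resemble the greasy stretch or the surviving T cells. The second match is imperfect, because removing B sites alone does little harm, making them easy to overlook. A forecast of no stripe could therefore be too low.

The singles cannot settle the outcome. A may activate, or it may block repression by B, whose sites can look weakly activating when mutated alone. Stain all four reporters together against a co-stained reference, and subtract the A mutant's level from the double's. A clearly positive difference indicates counter-repression, whereas no rescue leaves A a plausible activator. Keep both factors unlabelled until then.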